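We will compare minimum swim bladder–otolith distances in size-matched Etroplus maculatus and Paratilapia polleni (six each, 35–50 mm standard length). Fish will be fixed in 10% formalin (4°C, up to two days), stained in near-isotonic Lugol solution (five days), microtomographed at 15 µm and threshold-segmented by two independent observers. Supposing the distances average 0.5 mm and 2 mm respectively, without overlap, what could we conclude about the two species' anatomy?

If this comparison turned out wrong despite good agreement between your observers, I would look at what happened before scanning. Both observers see the same preserved fish, so their agreement cannot reveal whether fixation and staining moved the bladder wall. Formalin and iodine can shrink soft tissue, even with a near-isotonic solution. However, your difference is 1.5 mm, or roughly 3–4% of body length. Even a generous 10–20% linear distortion would alter a 2 mm gap by only about 0.2–0.4 mm. The skull also constrains the otoliths, and shrinkage shared by both species would largely preserve their ordering.

The stronger version of that worry is that gas loss collapses a thin anterior extension in Paratilapia, making its bladder seem farther away. To create your result, the tip would have to retract or escape segmentation over about 1.5 mm, consistently across six fish, while Etroplus was spared. Brief cold fixation and mild staining make that unlikely, and iodine should show the wall even where fluid has replaced gas. Collapse would also tend to leave folded walls, left–right asymmetry and scattered distances. You can check for these in the existing slices while confirming that the segmentation reaches the stained tip.

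Resolution is a much smaller concern. The gaps span about 33 and 133 voxels, so shifting each boundary by a few voxels cannot close a difference of 100.

You could reasonably conclude that, at this body size, the swim bladder comes substantially closer to the otoliths in Etroplus maculatus than in Paratilapia polleni, with about a fourfold difference in the preserved specimens. Report the values as fixed-tissue distances and identify which otolith is nearest. The anatomy is consistent with closer acoustic coupling in Etroplus, although distance alone does not demonstrate a direct connection to the ear or better hearing.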